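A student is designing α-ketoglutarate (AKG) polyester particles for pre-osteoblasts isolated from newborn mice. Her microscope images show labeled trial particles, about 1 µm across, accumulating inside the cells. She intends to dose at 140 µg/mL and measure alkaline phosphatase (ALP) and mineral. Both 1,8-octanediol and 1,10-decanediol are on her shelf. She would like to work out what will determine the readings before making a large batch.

Start with stoichiometry. Each repeat unit hydrolyzes into one AKG and one diol, so an ALP reading reflects both compounds. Slowing hydrolysis cannot improve that ratio. The diol must therefore be chosen for tolerability.

Next, calculate exposure. Maximum diol in mM equals the dose in µg/mL divided by the repeat-unit mass. Here that is 140/284, or 0.49 mM, for decanediol and 140/256, or 0.55 mM, for octanediol. Both seem acceptable, since free decanediol impairs growth from around 1 mM and octanediol is tolerated at twice that.

However, this assumes even mixing. A 1 µm particle holds roughly 2 femtomoles of diol, equivalent to 1 mM in a 2 picoliter cell if all were released and retained. Actual intracellular levels are unknown, but the medium average clearly cannot establish safety. In practice, decanediol particles depress differentiation and amplify macrophage inflammation, while octanediol particles promote differentiation with little macrophage effect.

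The procedure follows:

1. She should stir octanediol and AKG, 1:1, at 120 °C under vacuum for 36 hours without catalyst, expecting 11–12 kDa.
2. Since hydrophilicity helps, she can include 6 kDa polyethylene glycol equal in mass to the AKG. Proton NMR near 3.65 ppm should indicate about 13% by weight, as too much confers water solubility.
3. The copolymer is precipitated from methanol into water, and the plain polymer from dichloromethane into methanol.
4. She then emulsifies 50 mg in 1 mL of dichloromethane into 10 mL of 2% polyvinyl alcohol. Homogenizing yields about 1 µm, and two minutes of probe sonication yields tenfold smaller, more active particles.
5. Each size needs its own titration in 24-well plates, near 60 and 20–30 µg per well respectively.
6. ALP and mineral must beat no treatment, free diol and size-matched PLGA. Macrophages need testing with and without lipopolysaccharide.

Support comes from limited culture work on two diols, so she should verify tolerance of both diol and particles, and measure AKG release directly.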